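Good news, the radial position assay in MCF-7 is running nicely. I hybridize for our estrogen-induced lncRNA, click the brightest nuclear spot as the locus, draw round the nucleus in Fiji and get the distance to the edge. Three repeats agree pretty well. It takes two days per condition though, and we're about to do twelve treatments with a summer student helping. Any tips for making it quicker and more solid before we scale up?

Before scaling up, check that the brightest spot really is the locus. A transcript can accumulate in one compact spot away from its gene, and repeats would agree just as well if it did. MCF-7 is also aneuploid, so the brightest spot may be just one of several active copies. Run sequential RNA and DNA FISH on about 50 nuclei each from vehicle and estrogen conditions, imaging the RNA first. If spots consistently lie near a DNA signal in 3D (within about 1 µm, depending on resolution and registration), carry on. Otherwise, use intron probes validated the same way, or DNA FISH, which also works when a treatment silences the gene. Until then, report your distances as positions of the RNA focus.

For speed, use a glass-bottomed multiwell plate and hybridize all twelve treatments together, with vehicle and estrogen controls on each plate. Fixed cells keep for a week in 70% ethanol at 4 °C, and four hours of hybridization is often enough for oligo pools.

Replace the drawing and clicking with a Fiji macro, using StarDist on DAPI and RS-FISH for spots, and check it against your manual scores. Take stacks at 0.3 µm steps and measure every validated site in 3D, since these nuclei are flat and the nearest edge is often above or below.

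Aim for 100 to 200 nuclei per condition in three independent experiments, and give your student coded filenames. Record nuclear size too, as it can shift distances by itself.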